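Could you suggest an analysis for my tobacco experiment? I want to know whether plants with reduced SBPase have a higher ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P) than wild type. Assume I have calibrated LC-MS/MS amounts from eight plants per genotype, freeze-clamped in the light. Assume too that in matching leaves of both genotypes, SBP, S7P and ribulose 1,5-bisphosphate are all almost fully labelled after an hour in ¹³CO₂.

Your SBP labels as thoroughly as its neighbours in both genotypes, which means that you can use its total. Totals become misleading when a large part of the SBP signal stays unlabelled while the rest of the cycle labels, as can happen in cassava and maize leaves. Tobacco appears unaffected, and the labelling you describe settles the matter for your own plants.

1. Confirm that the SBP and S7P readings fall within their calibration ranges.
2. Divide SBP by S7P within each extract, using the same molar units.
3. Take logarithms and compare the genotypes with Welch's t-test, treating each plant as one replicate.
4. Convert the difference back to a fold change with its confidence interval.
5. Plot both amounts as well, so that readers can see whether SBP rose, S7P fell, or both.

A higher ratio in the plants with less enzyme would be consistent with a restriction at SBPase. You need no further labelling or adjustment, so go ahead and report the ratio of the totals.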